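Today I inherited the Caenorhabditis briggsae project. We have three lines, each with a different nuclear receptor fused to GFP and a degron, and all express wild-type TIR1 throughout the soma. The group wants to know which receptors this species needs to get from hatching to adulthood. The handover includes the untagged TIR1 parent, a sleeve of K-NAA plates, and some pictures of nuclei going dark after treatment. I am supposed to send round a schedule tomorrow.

What would I conclude if a line grew normally on those plates? I could say very little. In C. elegans, IAA and K-NAA can give different outcomes for one target, even arrest on one and adulthood on the other. Neither wins consistently, and the speed of GFP loss does not identify the stronger one, so the pictures cannot choose for me. That knowledge rests on few proteins, and I do not know whether it carries over to C. briggsae. Running both compounds is how I will find out.

My schedule therefore centers on four treatments for every line. I need 4 mM K-NAA paired with unsupplemented medium, and 4 mM IAA paired with 1% ethanol, which is what a 400 mM stock contributes. I am starting at 4 mM because lower IAA doses can hide phenotypes.

First I will put the parent on all four, since I cannot assume this species tolerates them. I will also borrow a responsive C. elegans strain to confirm that the plates are active. Its preference for either auxin will say nothing about my receptors.

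Next I will synchronize the lines and plate at least 100 animals per treatment. Each day until day four, I will write down their stages and the percentage arrested, so that I do not mistake a delay for a block. I will look at the gonads of whatever matures. For imaging, I will wait two hours or more, because a degradable reporter on the TIR1 construct can slow clearance, and I will cover several tissues.

Repeatable arrest with either compound, alongside healthy controls, will mean the receptor is needed, whatever the other shows. I will write "no requirement detected" only for normal development with confirmed depletion on both. If GFP persists or is too faint to assess, a negative stays inconclusive. Any negative we build on will need a null allele, since protein I cannot see might still work.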